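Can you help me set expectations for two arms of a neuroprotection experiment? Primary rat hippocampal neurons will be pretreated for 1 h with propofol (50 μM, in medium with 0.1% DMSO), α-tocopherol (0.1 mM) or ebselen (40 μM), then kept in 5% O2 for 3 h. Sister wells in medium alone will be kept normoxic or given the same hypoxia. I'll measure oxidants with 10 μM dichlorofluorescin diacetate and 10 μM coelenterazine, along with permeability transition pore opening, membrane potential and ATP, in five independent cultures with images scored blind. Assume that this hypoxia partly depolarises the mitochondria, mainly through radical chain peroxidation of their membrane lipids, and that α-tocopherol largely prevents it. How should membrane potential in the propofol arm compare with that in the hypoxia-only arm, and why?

I start from propofol's structure. It is a lipophilic, hindered phenol that, like α-tocopherol, enters membranes and donates hydrogen to lipid peroxyl radicals. At 50 μM it should interrupt the very chain reaction assumed to cause the depolarisation.

Could propofol itself lower the potential and hide that protection? It can weakly uncouple mitochondria and inhibit complex I, but this would have to cost about as much potential as the peroxidation does. At this concentration over four hours, I think a partial offset is likelier, and normoxic propofol wells would reveal it.

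I also ask what would look like rescue if propofol did nothing. The DMSO, about 14 mM, scavenges hydroxyl radicals and is missing from the hypoxia-only wells. However, it is poor at stopping chains within membranes, so I expect little contribution, and matching the vehicle would settle it.

I therefore expect the propofol arm to retain a more polarised mitochondrial membrane than hypoxia alone, approaching the α-tocopherol arm though not necessarily reaching normoxic values, because propofol breaks lipid peroxidation chains. With a dye such as TMRM in non-quenching mode, that means brighter mitochondria.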